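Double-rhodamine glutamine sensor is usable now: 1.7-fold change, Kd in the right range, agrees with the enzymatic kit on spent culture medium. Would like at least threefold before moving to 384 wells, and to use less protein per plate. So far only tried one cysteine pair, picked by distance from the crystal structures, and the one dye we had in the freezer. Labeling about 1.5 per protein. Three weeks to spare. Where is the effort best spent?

Spend most of it on new cysteine pairs. At 1.5 dyes per protein, random labeling leaves a quarter of the dye unpaired, so complete labeling alone would probably give only about 2.2-fold.

1. In week one, make six to eight pairs, shifting the current sites by a residue or two and favoring side chains that face each other in only one state. Meanwhile, push labeling above 1.8 with freshly reduced protein and fresh dye.
2. In week two, screen with and without saturating glutamine, using two rhodamines with different linker lengths. Keep large changes in either direction, since short-linked dyes need freedom to stack and the closer state may not be the darker one.
3. In week three, recheck the winner's Kd and agreement with the kit, then try 20 to 50 nM sensor in 20 µL in black low-binding plates.

Test the current sensor in 384 wells now. If Z′ exceeds 0.5, you already have a fallback.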